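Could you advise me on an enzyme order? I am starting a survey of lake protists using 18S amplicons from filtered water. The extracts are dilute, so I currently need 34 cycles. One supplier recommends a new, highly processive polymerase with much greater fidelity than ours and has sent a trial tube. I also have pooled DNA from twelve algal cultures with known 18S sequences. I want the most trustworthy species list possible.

Use the trial tube to measure chimeras before ordering. Your protists share conserved stretches of 18S, so a partial copy from one can be completed on another, creating an apparent new species. Neither fidelity nor processivity claims tell you how often this happens. Software repairs most wrong bases but overlooks many chimeras, so prevention matters most.

Amplify the algal pool and a few lake extracts with both enzymes at 26, 30 and 34 cycles. Compute all two-parent joins of your algal references. Call a pool read chimeric when it has at least three fewer differences from a join than from its best reference. Compare enzymes on 100 × chimeric reads / all reads.

Assess base errors separately in the nonchimeric reads, with and without denoising. Test your usual caller against the identified chimeras too, since removing little can mean detecting poorly.

Buy whichever enzyme gives few chimeras with acceptable denoised errors and lake yields, then cycle as little as possible and record a baseline. Severalfold differences are plausible, but the sparse bacterial evidence cannot pick a winner for 18S.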